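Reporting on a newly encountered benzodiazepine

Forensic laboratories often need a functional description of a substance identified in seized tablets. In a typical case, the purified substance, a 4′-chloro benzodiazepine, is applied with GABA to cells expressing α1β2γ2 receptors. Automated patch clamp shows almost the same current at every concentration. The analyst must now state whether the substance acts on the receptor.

An unchanged current may hide classical-site potentiation cancelled by inhibition elsewhere, especially in 4′-halogenated compounds. Before writing "inactive", run roughly 1–3000 nM with and without 3 µM flumazenil, which blocks the classical site. Use EC10 GABA and correct for rundown with time-matched controls.

Look for currents falling progressively below the GABA-plus-flumazenil baseline. If the plateau's confidence interval excludes that baseline over at least four independent experiments, report unmasked inhibition consistent with opposing actions. Evidence for such masking is sparse, so test each substance individually. Its consequences in people are unknown.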